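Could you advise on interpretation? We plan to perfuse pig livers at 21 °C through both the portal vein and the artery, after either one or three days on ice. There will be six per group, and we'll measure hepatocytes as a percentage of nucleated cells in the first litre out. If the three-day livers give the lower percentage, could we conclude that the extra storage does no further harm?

No, that wouldn't follow. You would be comparing groups at the very start of a process whose timing may differ between them. When an insult changes when material emerges, or whether it emerges whole, a small early yield can mean either little harm or a great deal.

Your first litre could thus flatter the three-day livers and lead you to endorse a damaging storage time. In rats, the first effluent does rank injury backwards, with a hepatocyte share roughly eight times lower after severe cold ischemia than after moderate. The severely injured livers yield intact hepatocytes later on. Possibly the most damaged cells burst in storage, or need prolonged flow to come loose.

Pigs need their own validation, so add fresh livers and pilot three fractions from every group: the first litre, the recirculated perfusate and a closing flush. Look for one that orders all three groups correctly, with a share that rises alongside aspartate aminotransferase. I would expect that to be the accumulated perfusate. To collect it, divert the first litre, recirculate for three hours with identical pressure limits, then mix and sample the reservoir before flushing.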